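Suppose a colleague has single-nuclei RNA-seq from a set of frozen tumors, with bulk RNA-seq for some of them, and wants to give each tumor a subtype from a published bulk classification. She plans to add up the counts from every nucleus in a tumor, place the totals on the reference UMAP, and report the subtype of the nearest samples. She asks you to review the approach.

Summing every nucleus is the natural first choice, since the reference is whole tissue. In pheochromocytoma and paraganglioma it generally works, but normal nuclei sometimes pull the sum away from its matched bulk sample, and summing only neoplastic nuclei restores the match. Labs differ in what they find, so she should test this on her own tumors. She should build both sums, compare each with her paired bulk by subtype call and correlation, and use whichever agrees better. For tumors lacking bulk data, she should mark conflicting calls uncertain.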